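Several days in low serum can leave a cancer cell line almost unable to form colonies in soft agar. The agar itself contains full serum, yet for unknown reasons the earlier shortage still governs the outcome.

Or take primate retinal cells responding to faint flashes in darkness. Show them some light, restore the darkness, and responses can read higher, probably because the light has eased a suppression in the circuit. In each case, making the present identical leaves the past in force.

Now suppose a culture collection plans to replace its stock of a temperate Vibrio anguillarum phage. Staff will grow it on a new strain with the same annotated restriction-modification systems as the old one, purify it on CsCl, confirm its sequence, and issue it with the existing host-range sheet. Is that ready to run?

Notice that a measurement is being transferred between materials with different histories. The producing strain is our earlier serum or light, and its influence may travel with the particles, probably as DNA methylation. Users could find supposedly resistant strains inhibited, or the reverse, and blame their own cultures.

The plan needs another step. The propagation host can move spot-test range severalfold, and neither matching annotations, purification nor an identical genome makes two stocks interchangeable. Grow the phage on both strains and spot both stocks across the panel, side by side, at equal titre and in triplicate. Then issue each with its own sheet, naming the strain that produced it.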